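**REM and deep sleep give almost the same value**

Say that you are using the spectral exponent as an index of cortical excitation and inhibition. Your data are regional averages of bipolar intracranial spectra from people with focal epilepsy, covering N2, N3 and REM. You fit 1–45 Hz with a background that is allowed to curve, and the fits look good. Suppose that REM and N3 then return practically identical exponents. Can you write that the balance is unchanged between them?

Matching values arise when a curved fit describes the spectrum's shape with two numbers and you inspect only one. In log10 P(f) = b − log10(k + f^χ), b is the offset, χ sets the high-frequency decline, and k^(1/χ) is the knee frequency, where the spectrum bends. In these recordings χ stays about level through sleep, while the knee lies clearly lower in N3 than in REM. Your result therefore does not show an unchanged balance.

Simply switching to a straight line will separate the stages, but will not settle the physiology. A lower bend steepens that line even with χ held constant.

**Remedy**

1. Start from Welch spectra made with 15-second Hamming windows at 50% overlap.
2. Fit both the knee model and the fixed model (k = 0) in specparam. Permit eight peaks at most, each 1–12 Hz wide, using threshold 2 and minimum height 0.
3. Convert each knee fit to knee frequency and compare the stages on that.
4. For each stage and model, compute BIC = N·ln(MSE) + p·ln(N). N is the number of frequency bins and MSE the mean squared error. The count p is three per peak, plus three with a knee or two without. Prefer the smaller BIC, giving little weight to gaps below 2. Use the fixed exponent if that model wins.
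5. Fit separate lines well under and well over the knee. Knee and exponent estimates covary, so a knee dragged down by slow-wave power could conceal a real change in the upper slope.
6. Where the knee model is preferred, report a shifted knee if the low end forms a plateau and upper slopes match across sleep stages. Otherwise, report the two slopes and use the knee only as a description. The knee is likewise descriptive if you lack the range to check.

Replace the sentence about unchanged balance with the REM versus N3 comparison of knee frequency, accompanied by both exponents.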